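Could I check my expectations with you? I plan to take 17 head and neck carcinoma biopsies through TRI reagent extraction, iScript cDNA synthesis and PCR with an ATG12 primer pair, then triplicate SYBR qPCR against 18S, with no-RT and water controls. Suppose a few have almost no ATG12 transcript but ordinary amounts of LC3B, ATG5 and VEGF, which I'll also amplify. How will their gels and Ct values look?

I'll follow the ATG12 message from the biopsy onward. Stromal and immune cells contribute RNA too, so even a tumour that has silenced the gene will usually leave some signal. Losses during TRI extraction should affect all these messages similarly, and normal LC3B, ATG5 and VEGF would argue against degradation or failed reverse transcription. iScript includes random primers, so 18S gets copied too.

Could something else supply template? Some genomic DNA can escape the interphase, and it matters most when cDNA is scarce, especially if the primers recognise an intronless copy. But the no-RT controls would expose it, and if they are blank or at least five cycles later, it contributes roughly 3% or less.

Could the message be present but missed because a primer site is mutated or truncated? That would take a deletion or a badly placed mismatch affecting nearly all the transcripts, including those from normal cells. This is unlikely in several independent biopsies, and a second primer pair would check it.

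At the last step, endpoint PCR plateaus, so a scarce template can still give a visible band. That compresses the difference on the gel but leaves the Ct shift intact.

I therefore expect faint or absent ATG12 bands in those biopsies, with ordinary bands and Ct values for the other genes and ordinary 18S. ATG12 should come up roughly 3.3 cycles later per tenfold reduction, or about seven for a hundredfold. Near the detection limit, triplicates will scatter or drop out, and I would count late signals only if they have the correct melt peak.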